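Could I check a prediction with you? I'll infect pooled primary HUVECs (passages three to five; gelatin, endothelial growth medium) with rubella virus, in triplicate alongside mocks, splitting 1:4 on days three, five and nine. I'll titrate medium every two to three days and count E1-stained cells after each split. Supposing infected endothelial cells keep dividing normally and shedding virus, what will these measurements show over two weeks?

Splitting dilutes both cells and free virus, so the question is whether infection is replenished. Three 1:4 splits amount to a 64-fold expansion, or about six population doublings. If infected cells stopped dividing and there were no spread, their share would fall sharply. Under the stated assumption, however, they keep pace with uninfected cells, pass the cytoplasmic infection to their daughters and release virus that can reach remaining susceptible cells.

One concern is that passaging could erode endothelial identity, leaving persistence to be measured in a different kind of cell. That would require extensive drift or overgrowth within those six doublings. Cultures starting at passages three to five finish at six to eight, where HUVECs on gelatin in endothelial medium generally retain their character. Some late slowing is possible and would also appear in the mocks, but wholesale loss of identity is unlikely. Endpoint CD31 or VE-cadherin staining would confirm this.

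Medium replacement and reduced cell numbers will also lower titres temporarily after each split. These dips could be severalfold, but should recover as the monolayer refills, so they would not resemble sustained clearance.

The expected result is a persistent, productive infection. Titres should rise over the first few days and then fluctuate around a plateau through two weeks. The E1-positive fraction should stay roughly steady if most cells were infected initially, or rise towards a plateau if fewer were, with no progressive dilution across splits. Infected cultures should regrow much like the mocks, which should remain negative in both assays.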